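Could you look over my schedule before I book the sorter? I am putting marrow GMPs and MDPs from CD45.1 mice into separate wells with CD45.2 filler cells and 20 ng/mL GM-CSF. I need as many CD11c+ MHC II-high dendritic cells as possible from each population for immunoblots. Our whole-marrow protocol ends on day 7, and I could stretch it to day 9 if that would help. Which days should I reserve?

Reserve day 7 for the MDPs, but plan three weeks for the GMPs. MDP-derived dendritic cells peak by about day 7, whereas GMP-derived ones peak after the second week, so day 9 is still far too early. Replace half the GM-CSF medium every three to four days and provisionally book days 16–21. Expect mostly CD32b-positive dendritic cells then. This timing comes from one laboratory, so count replicate wells on days 7, 14, 17 and 21, and choose the day with the most donor-derived dendritic cells.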